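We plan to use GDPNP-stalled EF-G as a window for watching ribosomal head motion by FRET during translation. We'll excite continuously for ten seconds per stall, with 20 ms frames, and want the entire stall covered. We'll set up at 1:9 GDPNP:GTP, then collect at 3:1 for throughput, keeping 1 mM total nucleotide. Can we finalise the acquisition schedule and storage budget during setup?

Not from that mixture alone. Your observation window is made by an inhibitor, and you intend to alter its competition with substrate after sizing the window. If the bound inhibitor is replaceable, a pause lasts until substrate wins the site, which takes more attempts as substrate gets scarcer.

Ten seconds should cover nearly every stall during setup, but will cut off about half at 3:1. You would lose the late head movements and budget for too few frames.

EF-G probably ends these stalls by swapping GDPNP for GTP without leaving the ribosome, and your change of ratio makes them several times longer as well as more numerous. Before fixing the schedule, measure 1:9, 1:2 and 3:1 at your constant total, with a GTP-only control. Fit the slow lifetime and slow fraction independently at each, to separate longer stalls from extra stalls. At 3:1, allow for occasional events near a minute, so record for several minutes and aim for a bleaching lifetime about ten times the stall. Budget from whichever ratio yields the most complete stalls per movie, which may not be the highest.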